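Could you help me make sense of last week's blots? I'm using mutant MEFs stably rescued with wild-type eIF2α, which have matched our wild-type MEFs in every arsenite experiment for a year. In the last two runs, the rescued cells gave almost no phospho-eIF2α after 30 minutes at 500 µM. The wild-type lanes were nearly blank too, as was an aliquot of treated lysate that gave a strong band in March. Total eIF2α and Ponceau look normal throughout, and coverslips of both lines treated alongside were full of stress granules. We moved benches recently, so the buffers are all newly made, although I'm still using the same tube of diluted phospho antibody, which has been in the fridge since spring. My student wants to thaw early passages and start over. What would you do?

I'd make a fresh antibody dilution and hold off thawing. The March lysate failing too points to detection, and the stress granules suggest both lines still respond.

Run duplicate strips of March and recent lysates, comparing old and fresh antibody in 5% BSA/TBST.

- If only fresh antibody works, the old dilution has died, which is likeliest.
- If both fail, borrow working buffers and check your TBST is around pH 7.6. Avoid milk, which can weaken phospho signals. If that fails, try a new antibody vial and fresh secondary.
- If March recovers but recent samples stay blank, remake the lysis buffer with fresh phosphatase inhibitors.

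From now on, dilute the phospho antibody fresh and keep single-use positive control aliquots at −80 °C.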